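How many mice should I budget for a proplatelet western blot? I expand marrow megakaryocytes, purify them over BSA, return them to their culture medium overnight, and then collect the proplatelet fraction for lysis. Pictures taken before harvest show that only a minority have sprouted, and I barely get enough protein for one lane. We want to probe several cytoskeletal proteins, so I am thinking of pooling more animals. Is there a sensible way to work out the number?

Before ordering animals, try leaving serum out of the overnight step. Your budget depends on how many megakaryocytes sprout, and putting them back in culture medium can hold that number down. They need cell cycles to become polyploid, but sprouting is nearly confined to G1. Serum starvation seems to park mature cells in that phase.

Start with three to four days in DMEM plus 10% serum, thrombopoietin at 50 ng/mL and hirudin at 100 U/mL. Don't starve them yet, or you may cut maturation short. After the BSA gradient, give them a gentle serum-free wash and transfer them immediately to warm, serum-free DMEM. This works even without the hirudin that marrow cells ordinarily require.

Pilot it first, because the evidence is one laboratory's and experience in others is mixed. Take at least three independent preps and run each with and without serum. Keep thrombopoietin equal, since its usefulness here is unresolved, and vary it and hirudin only in extra starved wells.

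Take pictures every hour for 24 hours and work out 100 × sprouting megakaryocytes / all megakaryocytes. Record viability and actual numbers, because dying round cells boost the percentage without giving you more proplatelets. Verify that the sprouts are beaded and tubulin-rich. To see whether the cells responded, stain for increased cyclin D1 at three hours and more frequent pericentrin-positive centrosome clusters at four. Ki67 can go up, so don't use its loss as your test.

Then measure the protein recovered. Divide the total you need by the yield per mouse and round up to get animals per biological replicate.

Include a serum-grown sample on your blots, as starvation produces more and smaller tips and could affect cytoskeletal comparisons. Don't assume any released platelets function normally, either. If your targets require serum, compare 50 nM palbociclib with vehicle instead. Combining the drug with starvation is not known to help.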